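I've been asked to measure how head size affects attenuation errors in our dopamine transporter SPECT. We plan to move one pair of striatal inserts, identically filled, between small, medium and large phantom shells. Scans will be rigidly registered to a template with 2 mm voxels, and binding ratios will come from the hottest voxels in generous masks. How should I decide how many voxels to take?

Different head sizes, a template and a hottest-voxel average make me wonder whether size could enter the score by an unintended route. Something similar happens in learning tasks, where clinging to a formerly rewarded option gets counted as exploration.

In patients, the route is affine scaling. Striatal volume grows only as intracranial volume^0.4, so small heads end up with oversized striata, and a fixed count inflates their ratios. That is why one scales the count by the affine determinant to the power 0.6.

But my registration only rotates and shifts. Its determinant is 1, and the inserts keep the same volume in every shell. A fixed count therefore samples the same share of them each time. I'll take the usual 1,250 hottest voxels per side throughout.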